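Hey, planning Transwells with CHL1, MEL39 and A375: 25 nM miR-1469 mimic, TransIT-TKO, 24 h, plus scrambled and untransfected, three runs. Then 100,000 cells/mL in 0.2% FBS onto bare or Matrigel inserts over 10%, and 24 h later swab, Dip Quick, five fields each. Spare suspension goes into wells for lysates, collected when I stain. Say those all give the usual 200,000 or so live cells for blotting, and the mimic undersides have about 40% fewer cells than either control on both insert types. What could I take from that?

To end up in your count, a cell has to survive transfection, attach, stay alive for a day in low serum, cross the membrane and remain on the underside through staining. Cells that die and cells that simply stay on top both disappear when you rinse and swab, so the inserts alone can't tell them apart.

That makes death or slower growth the first thing to weigh. Losses before seeding are evened out when you adjust the suspensions to the same density. Losses afterwards would show in your lysate wells, which hold the same suspensions over the same 24 hours. To explain a 40% drop, the mimic wells would need to yield roughly 120,000 live cells against 200,000 in the controls. You are supposing that they all give about 200,000. Plastic wells aren't identical to inserts over 10% serum, and a routine count could miss a small difference, but a loss anywhere near that size is unlikely to be hidden. The agreement between scrambled and untransfected cells also argues against an effect of the transfection itself.

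The other question is where the missing cells are held up on Matrigel. They have to get through the matrix and then make the same crossing as on a bare insert. If crossing alone falls to 60% of control, you would expect about 60% on Matrigel too, even with matrix penetration unchanged. Your invasion-to-migration ratio is therefore about the same across treatments.

You could reasonably conclude that the miR-1469 mimic reduces Transwell migration and Matrigel invasion by about 40% in these lines, and that fewer live cells does not account for it. Reduced motility or chemotaxis is enough to explain both results, without an additional defect in matrix degradation. Record the live counts from the lysate wells and report them alongside the insert counts, since they are your viability evidence.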